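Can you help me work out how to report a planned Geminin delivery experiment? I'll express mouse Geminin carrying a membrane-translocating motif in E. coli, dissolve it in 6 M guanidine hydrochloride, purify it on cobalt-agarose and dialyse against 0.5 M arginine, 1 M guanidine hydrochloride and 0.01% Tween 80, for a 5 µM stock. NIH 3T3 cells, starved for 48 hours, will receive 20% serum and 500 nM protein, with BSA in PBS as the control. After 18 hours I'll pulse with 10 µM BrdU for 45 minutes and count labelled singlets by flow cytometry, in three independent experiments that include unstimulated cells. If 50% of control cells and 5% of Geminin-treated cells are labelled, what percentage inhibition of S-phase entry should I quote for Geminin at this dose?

The arithmetic gives (50 − 5)/50, or 90% fewer labelled cells, before subtracting the unstimulated background. Attributing that reduction to Geminin requires the treated and control cultures to be otherwise comparable.

Reaching 500 nM from a 5 µM stock is only a tenfold dilution. The treated cells therefore also receive 100 mM guanidine hydrochloride, 50 mM arginine and 0.001% Tween 80, while the controls receive PBS. The detergent is probably negligible, but the other components are not. Guanidine hydrochloride contributes roughly 200 mOsm/L and arginine another 50 to 100, depending on its counterion, taking the medium from about 300 to somewhere above 500 mOsm/L. Guanidinium also enters cells and can harm them well below the concentrations that unfold proteins. Eighteen hours under these conditions could readily block or delay the return from quiescence, or kill cells, so the buffer alone could account for the entire fall to 5%.

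The planned controls cannot separate these explanations. Unstimulated cells establish the baseline, BSA in PBS shows that serum works, and independent repeats reproduce the same buffer mismatch. Singlet gating does not exclude stressed or arrested cells. Geminin may well inhibit S-phase entry, but both explanations predict the same loss of BrdU labelling.

No percentage inhibition should be quoted for Geminin from this design, because the 90% describes the protein and its buffer together. The protein should be exchanged into PBS or another cell-compatible buffer, cleared of precipitate and measured again for soluble concentration. It should then be compared with BSA in an equal volume of the final dialysate, ideally alongside motif-free Geminin and a viability measurement. Simply matching the present buffer would probably suppress both groups and leave little to measure. Once the vehicle permits a normal serum response, inhibition can be reported from the labelled fractions as 100 × (vehicle − Geminin)/(vehicle − unstimulated).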